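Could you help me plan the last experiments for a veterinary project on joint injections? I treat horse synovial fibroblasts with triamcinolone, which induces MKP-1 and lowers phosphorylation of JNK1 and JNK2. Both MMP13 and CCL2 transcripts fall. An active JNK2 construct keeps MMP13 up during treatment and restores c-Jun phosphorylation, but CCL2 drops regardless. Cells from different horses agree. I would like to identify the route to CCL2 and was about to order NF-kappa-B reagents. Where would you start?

I would start with JNK1. The steroid suppresses both isoforms, and you restored only JNK2, so a leading explanation is that they control different genes. MMP13 recovery validates the construct for JNK2's outputs. Since both isoforms phosphorylate c-Jun, that blot cannot show that JNK1's functions have returned. The third and fourth steps below matter most.

1. Confirm which JNK isoforms these cells express, which lose activity with triamcinolone, and which are active in your rescued cultures.

2. Without steroid, apply two chemically distinct pan-JNK inhibitors separately, and verify that they block JNK signaling. If both lower CCL2, suspect an isoform you have not supplied.

3. During steroid treatment, knock down the glucocorticoid receptor and MKP-1 in separate cultures. Weaker suppression of CCL2 places it downstream of them. MKP-1 also inactivates p38 and ERK, so this result alone does not single out JNK.

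4. Knock down JNK1 and JNK2 separately, using reagents matched to the horse transcripts and a nontargeting control. Confirm that each spares the other isoform, and measure both genes in the same samples. If they divide the work, MMP13 will follow JNK2 and CCL2 will follow JNK1. If neither changes CCL2, knock down both to look for redundancy.

5. If JNK1 is implicated, express its active form during treatment. Knockdown tells you that JNK1 maintains CCL2, whereas rescue tests whether losing its activity explains the steroid's effect.

Today you can report that active JNK2 was insufficient to restore CCL2, leaving JNK involvement open in your figure too. If steps two through four agree, call JNK1 the likely mediator. Assignments from other species or tissues may not carry over, so rely on your own knockdowns.

Order the NF-kappa-B reagents if verified pan-JNK inhibition leaves CCL2 unchanged, or if restoring all the relevant isoforms still fails to bring it back.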